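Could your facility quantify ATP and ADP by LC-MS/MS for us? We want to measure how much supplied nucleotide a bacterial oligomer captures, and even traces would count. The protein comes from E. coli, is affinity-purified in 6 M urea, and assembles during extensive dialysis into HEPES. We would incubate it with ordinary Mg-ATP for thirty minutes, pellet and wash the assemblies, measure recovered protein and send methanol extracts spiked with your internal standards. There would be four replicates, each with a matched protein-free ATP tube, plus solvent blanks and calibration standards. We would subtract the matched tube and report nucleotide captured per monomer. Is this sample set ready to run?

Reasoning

The measurement itself is routine, and at first the design looks complete. Internal standards address ion suppression, solvent blanks reveal carryover, and the matched tubes estimate ATP left on plastic after washing. Weakly bound nucleotide could wash away, but that is acceptable if capture means stable retention. Hydrolysis during incubation is largely covered by measuring ADP too.

The subtraction does assume that the protein arrives empty. Most people would expect that after 6 M urea and extensive dialysis, yet I can see a way for it to fail. E. coli contains millimolar ATP, and urea at that concentration does not necessarily dismantle every stable oligomer or aggregate. Nucleotide could travel through purification in a resistant fraction, then remain enclosed as assemblies form during dialysis, which removes only what is free to escape. Methanol would finally release it.

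Does that matter here? An assembly that holds nucleotide through washing is just the sort that might retain some from its host, and even traces will count as a positive. Host ATP and ADP have the same masses and retention times as those from the supplied material. None of the proposed controls contains protein, so inherited nucleotide would survive the subtraction, scale with recovered protein and repeat across all four replicates. I cannot say that it is present, but I am confident this set could not distinguish it from capture.

So we could run the assay, but the set is not quite ready. I would add to each replicate an aliquot of the same assembled protein, incubated with magnesium but no ATP, then washed and extracted identically. Its ATP and ADP per monomer should be subtracted as well to give net capture. If that baseline proves appreciable, I would repeat with isotope-labelled ATP, distinct in mass from our internal standards, since exchange could occur without any net gain.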